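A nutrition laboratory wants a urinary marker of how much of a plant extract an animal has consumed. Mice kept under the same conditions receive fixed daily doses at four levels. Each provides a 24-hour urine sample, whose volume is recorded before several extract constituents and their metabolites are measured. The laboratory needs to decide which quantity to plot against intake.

Measured urine volume reflects both how much urine the animal made and how much reached the tube, and only the first can dilute an analyte. The usefulness of amount, calculated as concentration times volume, follows from this.

1. Check volume against dose. If there is a trend, multiplication alters the dose signal as well as the scatter derived below.

2. Take logarithms of detected values, so that log amount equals log concentration plus log volume. Subtract each dose group's means to obtain residuals c and v. The residual of log amount is then c + v.

3. Take its variance, which is Var(c) + Var(v) + 2Cov(c,v). Multiplication always adds the variance of volume, and only a negative covariance can repay it.

4. Regress c on v. The slope is b = Cov(c,v)/Var(v), so the change in variance is Var(v)(1 + 2b). Scatter therefore falls only when b is below −0.5.

5. Interpret the slope. Pure dilution gives −1. A concentration independent of flow, as may occur with lipophilic constituents, gives zero, so multiplication just adds noise. Random collection losses also pull the slope toward zero.

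6. Consider the size of the benefit. Even pure dilution removes only Var(v), which uniform housing and daylong sampling tend to keep small. Variation in absorption, metabolism and assay recovery survives, so a mediocre fit need not contain much correctable dilution.

7. Fit both measures against dose in the same mice, adding amount per kilogram if doses are per kilogram and weights differ. Bootstrap mice within groups, and retain concentration unless the interval for the R² difference shows a convincing gain. Inspect rank correlation and adjacent groups for flattening.

In uniformly housed rats, conversion can weaken most of a mixed panel, with even polar metabolites losing or gaining mere hundredths in R². Those sizes are thinly supported and should not be assumed for mice, but the algebra applies unchanged.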